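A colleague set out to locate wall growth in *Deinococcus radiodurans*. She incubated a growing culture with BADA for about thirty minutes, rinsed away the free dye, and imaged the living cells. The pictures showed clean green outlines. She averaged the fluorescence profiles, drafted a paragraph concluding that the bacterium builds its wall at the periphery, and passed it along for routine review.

Such images arise because a BADA pulse of this length marks the outer wall of this species while leaving septa essentially blank. Those septa still grow. Fluorescence reports synthesis only where the probe incorporates, so her profiles cannot exclude septal growth, and some outlines probably enclose two sisters.

She should repeat the labeling with 15 µM Nile Red present for the second half. Red partitions lacking green would confirm the pattern in her hands, which matters because support is limited and faint septal labeling remains possible.

She can then use the unlabeled wall as a landmark. After washing, she should sample immediately and after one doubling, selecting symmetric, just-separated pairs with no new ingrowth. The baseline is one cell's labeled arc and unlabeled septum. The endpoint is the labeled and unlabeled length around two daughters, omitting the septum between them. A Mann–Whitney comparison for each wall type tests whether peripheral wall, septum-derived wall, or both lengthened, as long as the dye stays where it was incorporated and growth remains normal.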